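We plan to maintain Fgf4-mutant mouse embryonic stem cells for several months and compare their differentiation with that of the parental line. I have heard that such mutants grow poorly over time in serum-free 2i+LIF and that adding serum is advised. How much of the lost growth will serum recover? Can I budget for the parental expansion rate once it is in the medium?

Use 10% fetal bovine serum from the outset, but budget from the mutants' own counts. I cannot give you a fraction recovered or promise parental rates. The marked slowdown is bench experience, with no firm figure for its size or onset, and serum is a workable way to maintain the cells that has not been shown to outperform alternatives. That experience concerns E14tg2a subclones with inducible GATA4-mCherry in a system using G418, so check how a different background or N2B27 formulation behaves.

Plate on fibronectin, and supplement N2B27 with the serum, 10 ng/ml LIF, 3 µM CHIR99021 and 1 µM PD0325901. Bank cells as soon as you can.

Whenever you passage, divide the harvest by the number seeded. Call that F, and make 1:F your thinnest split. For a target of N cells after k passages, start with at least N/F^k. This holds only while F is constant and all cells are replated, so allow for whatever you freeze or assay. Borrowing the parent's F could overestimate your yield at every passage.

Take serum away at least one day before each experiment. A day may not erase its effects, so put the parental controls through the same exposure and withdrawal, even if their stock stays serum-free.

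Should you need prolonged culture without serum, first follow two mutant clones and the parent in both media for several weeks, preferably with a mock-edited subclone. Those counts will also show what serum buys you. No slowing means you can remain serum-free. Slowing in controls, or no benefit from serum, calls for a look at the medium, drug selection and clones. For slowing confined to mutants, try less time without serum and gentler splits, with a backup in serum.

For your present plan, start in serum and fix experiment dates after you have measured F.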